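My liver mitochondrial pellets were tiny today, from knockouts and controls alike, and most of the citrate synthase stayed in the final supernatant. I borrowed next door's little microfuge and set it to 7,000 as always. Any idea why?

My bet is that the borrowed microfuge was set to 7,000 rpm, whereas you normally spin at 7,000 g. In a small rotor with a radius of 6 cm, 7,000 rpm gives only about 3,300 g, so many of the mitochondria would stay in suspension. That fits both genotypes being affected and the citrate synthase remaining in the supernatant.

1. Check the display for an rpm/rcf toggle and select rcf. If it only takes rpm, use g = 1.118 × 10⁻⁵ × radius in cm × rpm². For 7,000 g you need about 10,200 rpm at 6 cm, or 8,800 rpm at 8 cm.
2. If you still have the supernatants on ice, spin them at a true 7,000 g for ten minutes at 4 °C. A decent tan pellet containing the missing citrate synthase confirms the diagnosis and recovers your material. Include the supernatant from the first mitochondrial spin if you kept it.
3. If the machine really was delivering 7,000 g, spin an aliquot at 12,000 g for ten minutes. Activity that still won't pellet has leaked from broken mitochondria. In that case, check whether the microfuge ran warm, and repeat with fresh isolation buffer and gentle homogenisation in a refrigerated machine.

Recovered mitochondria should be fine for blots and enzyme assays if you pool them with the original pellets and treat every sample alike. For respiration or membrane potential, make a fresh prep, since coupling deteriorates over a few hours. I wouldn't compare genotypes using today's tiny pellets alone, because a slow spin favours the largest mitochondria, and your knockout could alter their size.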